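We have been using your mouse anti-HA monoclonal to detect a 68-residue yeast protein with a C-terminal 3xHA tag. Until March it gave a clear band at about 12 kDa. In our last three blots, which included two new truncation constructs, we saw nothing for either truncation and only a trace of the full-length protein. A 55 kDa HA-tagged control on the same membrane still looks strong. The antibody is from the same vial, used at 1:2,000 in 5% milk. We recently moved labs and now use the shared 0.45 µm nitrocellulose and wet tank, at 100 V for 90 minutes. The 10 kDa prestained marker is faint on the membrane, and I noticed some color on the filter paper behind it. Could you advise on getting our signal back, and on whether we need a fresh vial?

You shouldn't need a fresh vial, as the strong 55 kDa control shows that the antibody works. The faint marker and color on the filter paper indicate that your small proteins are passing through the membrane.

1. Switch to 0.2 µm PVDF, prewetted in methanol. Nitrocellulose of the same pore size is also suitable.
2. Transfer at 100 V for about 30 minutes with cooling.
3. Use fresh transfer buffer with 20% methanol and no SDS, and equilibrate the gel for only 5 to 10 minutes.
4. Let the membrane dry before blocking to improve retention, then rewet PVDF in methanol and rinse. Keep the antibody at 1:2,000 in milk.

On the next blot, include a previously positive lysate if available, place a second membrane behind the first, and probe both. Signal on the second means you should shorten the transfer further, to 15 to 20 minutes.

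If the full-length band returns but the truncations remain absent, use a 16% tricine gel to separate them from the dye front. They may also be unstable, so try rapid TCA extraction of fresh cells, and confirm that the tag is in frame in both constructs.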